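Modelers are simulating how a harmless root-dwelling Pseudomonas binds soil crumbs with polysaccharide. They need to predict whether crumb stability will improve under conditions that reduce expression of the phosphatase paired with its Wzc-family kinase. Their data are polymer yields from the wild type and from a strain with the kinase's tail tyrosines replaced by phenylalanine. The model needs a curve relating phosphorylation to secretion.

Question 1. The usual approach takes the substituted strain as the zero-phosphorylation point, which can invert the curve. Why?

Answer. Tyrosine hydroxyls can link kinase subunits. Phenylalanine and phosphate can both break those links, so the supposed zero may represent the high end.

Question 2. Which measurements should set the slope?

Answer. Keep the tail intact and quantify polymer from the parent, a Walker A lysine-to-alanine kinase mutant, a phosphatase deletion, and the double mutant. The dead kinase supplies the low end and the deletion the high end. The double should match the dead kinase if the phosphatase acts through it. Blot for kinase abundance, and confirm that the deletion's phosphotyrosine signal disappears in the double.

Question 3. What follows for the soil forecast?

Answer. If the dead kinase overproduces and the deletion underproduces, less phosphatase predicts less binding material. The reverse predicts more. If both underproduce, avoid a single slope, because cycling, protein loss or faulty nucleotide binding may be involved. Inversion is known from just one organism, so measure the direction in this isolate.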